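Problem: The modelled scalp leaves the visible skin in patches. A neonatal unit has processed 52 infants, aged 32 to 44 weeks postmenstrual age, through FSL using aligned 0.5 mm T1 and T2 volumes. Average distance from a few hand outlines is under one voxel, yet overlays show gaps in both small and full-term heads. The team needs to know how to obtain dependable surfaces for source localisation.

Results like these arise when most of a fitted surface lies close to the skin while a few regions stray far away, barely moving the average. In neonates, giving Betsurf a T2 as well as a T1 can make this much worse, raising the 95th-percentile error two- to threefold, with harm across this whole age range. Poorer scalp definition on T2 is a plausible but unconfirmed reason.

1. Remove T2 from the scalp pipeline and rerun Betsurf with T1 only. Keep this as a benchmark, since it can still leave large isolated errors.
2. Screen out scans with incomplete scalp coverage, or a contour distorted by movement or swelling.
3. Make your main candidate by thresholding T1. At each possible level, calculate w0 × w1 × (m0 − m1)². Here w0 and w1 are the fractions of voxels below and above the level, and m0 and m1 are their average intensities. Use the level giving the greatest value.
4. Fill the resulting head in each of the three slice directions and extract an edge one voxel thick. For a joint skull and scalp compartment, subtract the brain and cerebrospinal fluid mask from the filled volume.
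5. Extend the manual outlines to about three infants each at 32, 36, 40 and 44 weeks. Ask other raters to duplicate a couple, establishing the error floor.
6. Find the distance from every automatic boundary point to the nearest manual one, and the reverse. Graph each infant's mean, 95th percentile and maximum against age.
7. Among candidates with similar means, adopt the one with the lowest tail errors. Reinstate T2 only if it measurably improves them.
8. Check all model circumferences against tape records. A correlation around 0.9 is attainable, but also inspect the differences for a steady offset.

The basis for this advice is slim, and outlines drawn on T1 may flatter T1 methods, so rely on your local check. T2 may still be valuable for older subjects, the inner skull, or separating skull from scalp.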